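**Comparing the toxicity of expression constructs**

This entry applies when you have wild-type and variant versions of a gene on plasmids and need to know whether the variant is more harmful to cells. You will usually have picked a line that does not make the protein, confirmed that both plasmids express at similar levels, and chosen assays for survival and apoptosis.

Run empty vector, wild type and variant both with and without knockdown of any abundant, functionally related paralog. Left in place, a paralog may make added wild type toxic and obscure the variant's effect.

1. **Measure paralogs in the host.** Knockdown is unnecessary if none is appreciably expressed.
2. **Apply control or paralog siRNA 24 hours before the plasmids.** Depletion needs a head start. Keep it tolerable for vector-only cells, which lack both proteins.
3. **Blot parallel wells when you assay.** Residual paralog or unequal expression can distort the comparison.
4. **Divide by the vector reading for the matching siRNA.** This accounts for effects of knockdown alone.
5. **Test the construct-by-siRNA interaction over independent repeats.** Wild type recovering while the variant stays toxic indicates gain of function, as an inactive protein should match vector. If neither recovers, review depletion and titrate expression.
6. **Confirm with another siRNA, then with patient cells, corrected controls and variant lowering.** The precedent for masking is slim, and transfection can exaggerate toxicity.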